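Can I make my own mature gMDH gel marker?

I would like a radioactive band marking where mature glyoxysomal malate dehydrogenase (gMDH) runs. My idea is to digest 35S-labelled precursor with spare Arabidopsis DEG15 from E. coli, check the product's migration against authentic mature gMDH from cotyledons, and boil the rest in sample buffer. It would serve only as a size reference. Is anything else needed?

A hasty verdict would reject a perfectly good marker because the cut might not be DEG15's specific work. That worry belongs to experiments that use gMDH cleavage in vitro to claim specific presequence processing, since an unrelated protease is said to cut at the same place. You need only a band of the right size, and you are checking that against the authentic protein. Which activity made it is irrelevant, so extra precursors and knockout extracts would add nothing.

Mix 10 µL labelled precursor with 10 µL enzyme and leave it at 30 °C for 3 h, or overnight for more conversion. Stop the digest by heating in SDS sample buffer. Run a portion beside undigested precursor and your cotyledon sample, then transfer to a membrane. Locate the authentic protein with a gMDH antibody and align that image with an autoradiograph of the same membrane. Leftover precursor just gives you a second reference band.

If the product comigrates with authentic mature gMDH, freeze single-use aliquots and load it as your marker.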